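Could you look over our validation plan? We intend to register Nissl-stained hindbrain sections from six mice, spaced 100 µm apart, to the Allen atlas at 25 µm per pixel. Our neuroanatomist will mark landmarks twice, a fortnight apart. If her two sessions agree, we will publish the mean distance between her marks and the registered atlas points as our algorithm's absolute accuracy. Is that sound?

Add one simulated stack with known transforms before making that claim. Your distance, target registration error (TRE), includes her placement error, and two sessions can agree while sharing a bias. On well-registered hindbrain simulated from this atlas, expert error can be roughly fourfold the algorithm's. That evidence is narrow, so measure your own gap.

1. Reslice the Nissl volume obliquely, discard partial end slices and thin to 100 µm spacing.
2. Randomly rotate each slice by less than 2.5° and shift it by less than 10 pixels in each direction.
3. Apply warps from real registrations, change the contrast and save every transform.
4. Have her mark 20 scattered landmarks, blind to the transforms, and the same landmarks in your mice.
5. Register the stack and measure both her marks and the algorithm's positions against the true mapping.

If her simulated error is close to real TRE, your score is probably near her limit. Publish annotator, algorithm and combined errors, describe the simulated algorithm error as probably optimistic, and label the real TRE as combined.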